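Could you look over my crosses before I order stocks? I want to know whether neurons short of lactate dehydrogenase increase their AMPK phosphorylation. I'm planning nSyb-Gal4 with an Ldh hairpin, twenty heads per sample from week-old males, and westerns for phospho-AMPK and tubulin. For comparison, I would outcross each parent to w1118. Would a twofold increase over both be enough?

No. Order one more stock, a hairpin with no fly target in the same background as your Ldh line, and cross it to nSyb-Gal4. Expect those males to have around twice the driver-only level of head phospho-AMPK, or even three times, with no intended knockdown. Your outcrossed parents will miss this because neither expresses a hairpin.

Blot all four genotypes together, normalize to tubulin, and test the Ldh knockdown directly against the new cross. A tie would leave the question open. Claim an Ldh effect only if the knockdown is clearly higher.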